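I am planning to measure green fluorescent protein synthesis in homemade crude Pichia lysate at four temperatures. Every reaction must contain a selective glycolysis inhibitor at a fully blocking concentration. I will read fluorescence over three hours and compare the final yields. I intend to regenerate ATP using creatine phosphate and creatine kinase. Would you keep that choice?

Most people would reach for creatine phosphate and creatine kinase, and here they would be right. Ordinarily, that choice gives only about half the fluorescent protein that fructose-1,6-bisphosphate supports in crude Pichia lysate. However, fructose-1,6-bisphosphate supplies ATP through glycolysis, which is blocked in all your reactions. Creatine kinase transfers phosphate directly from creatine phosphate to ADP and does not need that pathway.

Use one lysate batch, hold the inhibitor concentration constant and include no-template controls. Go ahead with creatine phosphate and its kinase at all four temperatures.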